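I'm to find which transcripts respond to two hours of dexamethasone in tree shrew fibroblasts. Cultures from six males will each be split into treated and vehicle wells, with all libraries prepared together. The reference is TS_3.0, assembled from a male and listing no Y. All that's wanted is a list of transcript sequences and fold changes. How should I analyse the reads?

Variation between donors would be the usual worry, but each supplies his own control. I do notice that the reference names fewer chromosomes than its source animal had, which lets leftover sequence be filed under the wrong name. This assembly has megabases of apparent Y within X and chromosome 26. In a comparison of sexes, genes there would look male-biased simply because females lack them, and I'd need local female:male depth and male-specific PCR to sort them out.

That error requires groups that differ in carrying a Y, or a claim about where a gene lies. My paired wells have the same genome, and I'm reporting no locations. A Y transcript that doubles will double whatever its label.

I'll align to TS_3.0 as it stands, count reads per gene, fit treatment with donor as a blocking factor, and report the responsive transcripts at a 5% false discovery rate.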